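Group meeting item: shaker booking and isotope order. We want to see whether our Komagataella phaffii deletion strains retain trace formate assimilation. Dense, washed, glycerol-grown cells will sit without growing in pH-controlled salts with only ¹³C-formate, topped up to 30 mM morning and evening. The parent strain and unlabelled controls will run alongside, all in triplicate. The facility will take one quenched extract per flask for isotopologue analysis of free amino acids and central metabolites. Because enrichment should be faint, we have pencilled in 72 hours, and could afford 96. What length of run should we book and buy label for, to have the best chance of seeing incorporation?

The instinct is that faint labelling needs longer, which works when label accumulates in a stable product such as new protein. Here, though, the cells are not growing and the facility measures free metabolites. Those small pools turn over, so their enrichment reflects the recent balance between labelled input and unlabelled supply.

Would that balance improve over three days? Topping up should limit formate exhaustion, and pH control limits drift and weak acid stress. But K. phaffii mainly oxidizes formate to carbon dioxide, gaining some energy and little carbon. Cells at 72 hours will have been starving much longer than cells at 24. I expect declining biosynthesis, while autophagy and reserve breakdown release unlabelled material into exactly the pools being measured. Enrichment could therefore rise early, then flatten or fall despite ample formate.

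The controls would not rescue a late sample. Unlabelled flasks establish natural abundance, but cannot reveal a signal that has faded. The parent may also tolerate starvation differently from the deletions, so a late difference could reflect survival as much as assimilation. Meanwhile, labelled carbon dioxide can enter aspartate and related metabolites through carboxylation, so more label there would not establish direct formate assimilation.

Very early sampling has its own risk, because glycerol-grown cells may need some hours to adapt. With one extract per flask, about a day seems the best compromise. I cannot place the peak precisely, but I think it more likely than not that 72 or 96 hours would reduce the chance of detection.

I would book 24 hours and buy label for the starting dose and the intervening top-up, with normal pipetting excess. My one precaution would be to judge incorporation chiefly from serine, methionine and glycine, rather than from carboxylation products alone.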